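**Shaking lowers nitrite-reducing activity**

In sealed, anoxic assays that reduce nitrite to nitric oxide (NO) with ascorbate and a phenazine mediator, shaken vials give lower activity than vials left standing. This happens with preparations of the anammox bacterium "Ca. Kuenenia stuttgartiensis". The cause is unknown.

The mistake is easy to make because enlarging the headspace or flushing it with nitrogen raises activity, probably by removing NO that inhibits the enzyme. Shaking looks like the obvious next step for getting gas out of the liquid. Instead it costs signal, so you risk understating rates and overlooking weak fractions. Be alert whenever you plan to shake a nitrite reductase assay to help NO escape, or simply because the incubator shakes by default.

**Give the reaction headspace and leave it standing**

Use a large ratio of headspace to liquid. A workable choice is 0.3 mL of reaction in a sealed 20 mL vial.

The following static setup gives measurable rates:

- Prepare an anoxic mixture of 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate.
- Add extract to 20–40 µg of protein per mL, or add size exclusion fractions at one-sixth of the reaction volume.
- Start with 0.5 mM nitrite, seal, and incubate for 2–4 hours at 30 °C in the dark without shaking.

With crude extract at 20 µg of protein per mL, the rate stays steady for four hours without agitation.

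**Before using a shaker with other preparations**

Neither the loss from shaking nor the gain from headspace is certain to carry over to other organisms, purified enzymes, or different vials and shakers. Do not assume that shaking is harmless there.

Run triplicate static and shaken vials from one batch of enzyme, with matched temperature, headspace and anoxic handling, and include enzyme-free blanks for each. Measure nitrite loss at two and four hours.

Keep the vials standing unless shaking raises the blank-corrected rate by clearly more than the scatter between replicates.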